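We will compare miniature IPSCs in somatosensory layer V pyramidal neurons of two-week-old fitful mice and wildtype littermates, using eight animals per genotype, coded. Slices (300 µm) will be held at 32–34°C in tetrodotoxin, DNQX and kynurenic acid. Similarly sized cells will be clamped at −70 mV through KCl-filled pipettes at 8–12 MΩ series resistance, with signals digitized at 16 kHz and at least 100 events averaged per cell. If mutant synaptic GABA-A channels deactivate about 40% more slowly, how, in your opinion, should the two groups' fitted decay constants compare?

Each event begins with a vesicle of GABA, which clears from the cleft within roughly a millisecond. The current outlasts it, so decay mainly reflects channel deactivation. Tetrodotoxin removes spike-driven release, the antagonists remove glutamate currents, and chloride loading makes the remaining events large and inward at −70 mV.

The current then passes through dendrites and the pipette, both of which filter it. With roughly 50–100 pF of rapidly charged membrane, the series resistance gives a time constant of about 0.4–1.2 ms, against a likely decay of roughly 4–8 ms. This rounds the peak but changes the tail little. Distal events are broadened more, which could modestly compress the difference, but erasing it would require filtering as slow as the decay itself. Sampling at 16 kHz loses nothing important.

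Finally, detection leaves the smallest events behind. Altered vesicle recycling in fitful mice could change how many are collected, but fitted decay is largely independent of frequency and amplitude when isolated events are averaged.

The mutant decay constant should therefore be longer by close to 40%, perhaps slightly less. For example, a wildtype value of 5 ms would become about 7 ms.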